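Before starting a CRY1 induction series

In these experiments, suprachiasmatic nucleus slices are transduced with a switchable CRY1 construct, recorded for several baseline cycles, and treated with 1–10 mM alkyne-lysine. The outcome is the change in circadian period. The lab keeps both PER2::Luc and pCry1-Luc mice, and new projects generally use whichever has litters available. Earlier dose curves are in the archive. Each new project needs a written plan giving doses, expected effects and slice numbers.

The usual shortcut is to reuse any archived curve, which assumes that both lines respond equally. However, PER2::Luc modifies a CRY1 binding partner, and that line appears less sensitive despite a similar baseline period.

1. **Shift the prediction when changing lines.** Going from PER2::Luc to pCry1-Luc, add 0.7–1 h, since higher doses can give about twice the lengthening. Going the other way, expect less.
2. **Include the dose that looked ineffective.** With native PER2, 1 mM may add almost an hour.
3. **Power for a discounted effect.** Use 19 × (SD/effect)² + 1 slices per group for two vehicle comparisons at 80% power. Assuming 0.6 h with an SD of 0.4 h gives 10.
4. **Pilot both lines on one virus batch.** These estimates are weakly established, and the fusion's role is unproven.
5. **Add a middle dose and 25% more slices at 10 mM.** pCry1-Luc rhythms damp more, so expect and report exclusions.
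6. **Verify persistence, washout and matching calcium rhythms.** Together these support a true period change.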